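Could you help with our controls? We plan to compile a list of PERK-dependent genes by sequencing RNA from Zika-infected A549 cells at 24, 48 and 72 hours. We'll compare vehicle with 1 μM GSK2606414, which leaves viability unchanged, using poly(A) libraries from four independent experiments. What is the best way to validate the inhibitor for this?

Most people would first worry about sequencing dying cells, but your dose doesn't affect viability.

I would look harder at defining a target's effects as everything one reagent changes. Any related process that the reagent disturbs ends up under the same heading. Channel physiologists meet this when they link two cysteines with peroxide: it can also cut the current through a lone cysteine, possibly by irreversible oxidation, so the link seems more powerful than it is.

For you, the extra process is signalling by IRE1α, another stress sensor. Genes that respond to it could enter your late lists labelled as PERK-dependent.

In your system, expect the drug to leave IRE1α phosphorylation alone at 24 hours and partly reduce it at 48 and 72. Whether that is crosstalk or off-target action is unknown, and titration hasn't yielded a selective dose.

Take protein from sister wells at every RNA harvest, and blot PERK, phospho-IRE1α and total IRE1α. Your XBP1 splicing reads can't replace this, because splicing, like ATF4 protein, wanes while the sensors remain phosphorylated. Where IRE1α's phosphorylated-to-total ratio drops, call the genes drug-sensitive until PERK depletion confirms them.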